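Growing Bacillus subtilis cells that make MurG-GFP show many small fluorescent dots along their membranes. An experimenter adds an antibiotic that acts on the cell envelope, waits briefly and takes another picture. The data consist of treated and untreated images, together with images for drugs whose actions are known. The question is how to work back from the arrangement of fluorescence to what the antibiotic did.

A protein's image depends on whether it stays bound and where its preferred membrane goes. MurG apparently stays bound without the potential, and it tracks fluid microdomains. Depolarization clusters MreB, which is thought to collect some of those domains and leave others. Valinomycin should thus yield large foci plus small survivors, rather than dispersal.

Vancomycin also yields large foci, but probably draws lipid II from the remaining membrane, eliminating the small ones. Nisin binds lipid II and forms pores, and the resulting disruption probably explains why it additionally releases MurG into the cytosol.

Since every route produces large foci, only the remainder can discriminate. Therefore, score large foci, small foci and cytosolic signal individually in phase-dense cells. Image at both 10 and 30 minutes, because valinomycin's survivors diminish.

This reasoning is inferred, and MurG has also been described as insensitive to depolarization, so run the three drugs yourself and compare with DiIC12. Establish mechanism through DiSC3(5) and GFP-MinD for the potential, and through movement of unclustered, membrane-bound GFP-MreB over 30 seconds for wall synthesis.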